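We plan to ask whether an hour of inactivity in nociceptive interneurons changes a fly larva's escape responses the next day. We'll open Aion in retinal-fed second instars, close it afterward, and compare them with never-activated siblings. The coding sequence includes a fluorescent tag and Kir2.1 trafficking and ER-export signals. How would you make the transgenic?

You need the perturbation confined to a window, although the tool is present throughout. Channels given both high expression and extra help reaching the membrane can affect cells outside that window, possibly because they leak or burden the cell. Both your groups would then be impaired, and the hour's effect could be masked.

In these neurons, your version of Aion disturbs behavior before activation at 20xUAS, while 5xUAS suffices for inhibition. Make it in 5xUAS pUAST-attB, for which attP2 is a workable site. The level depends on the opsin, and KCR1 users should start with its validated 20xUAS lines.

At both ages, compare never-activated, retinal-fed larvae with driver-only and effector-only animals. Treat any difference first by excluding stray light and retesting after 595 nm closing light, and then by lowering expression. Finally, verify that inhibition lasts your full hour and ends on closing.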